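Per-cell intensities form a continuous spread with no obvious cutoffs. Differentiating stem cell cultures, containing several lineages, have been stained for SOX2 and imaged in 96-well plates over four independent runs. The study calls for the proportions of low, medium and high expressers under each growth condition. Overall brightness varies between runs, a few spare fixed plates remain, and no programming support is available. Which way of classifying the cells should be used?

I would normalize each run to a shared reference, then apply the same two cutoffs to every condition. With a continuous spread the boundaries are conventions, so clustering or a trained classifier would add little.

In CellProfiler, which needs no coding, segment nuclei on the DNA stain and export background-subtracted mean nuclear SOX2 intensity. In a spreadsheet, divide each value by the median of that run's reference wells, ideally undifferentiated cells, or otherwise a control condition present in every run. Pool equal numbers of normalized control-condition cells from each run, take the 33rd and 67th percentiles as cutoffs, and lock them. Don't take tertiles within each condition, which forces every answer to one third.

Use the spare plates to check the reference. Stain and image plates from different runs together, including secondary-only wells. If the brightness differences disappear, they were technical. If they persist, they reflect fixation or biology, and normalizing could hide real differences. In that case, a consistently bright population identified by a co-stain, such as OCT4, may be a better anchor.

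Even a specific antibody may detect SOX2 unequally across lineages, which normalization cannot fix. Co-stain some spare wells with a second SOX2 antibody (different host and epitope), including single-antibody controls, and classify the cells with each. If whole lineages switch class or your conclusions change, report the classes as staining intensity with the named antibody.

Calculate proportions per well, average within runs, and compare conditions with run as a block (n = 4). Show the distributions too, and confirm that shifting the cutoffs by 10 to 20% preserves your conclusions. Remember that high SOX2 can mark both pluripotent cells and neural progenitors.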